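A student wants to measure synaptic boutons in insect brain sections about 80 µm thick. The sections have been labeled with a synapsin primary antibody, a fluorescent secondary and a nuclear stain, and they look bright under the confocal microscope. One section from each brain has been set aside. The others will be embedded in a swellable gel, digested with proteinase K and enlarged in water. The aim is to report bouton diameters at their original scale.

**Question 1. Why might the bright sections give poor images, and what is the remedy?**

Gelation and digestion remove fluorescence, and expansion by a linear factor E dilutes the remainder by E³. Threefold expansion alone means a 27-fold dilution. The remedy is to repeat both antibody incubations after digestion, allowing at least four extra days. Although proteinase K cleaves proteins, binding sites can remain. Surviving epitopes may become easier to reach, or fresh secondary may recognize retained primary fragments.

**Question 2. What should the student do, in order?**

1. Anchor overnight in 0.1 mg/ml Acryloyl-X and polymerize for 2–2.5 hours at 37 °C.
2. Digest overnight at room temperature in 8 U/ml proteinase K, then wash out the enzyme with PBS.
3. Repeat the primary at its original concentration and duration. For synapsin, use 1:50 in PBS with 0.2% Triton X-100 and 2% goat serum for two days at 4 °C.
4. Wash, then apply secondary at 1:250 in PBS with 1% goat serum for two days at 4 °C.
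5. Wash, expand through six 15-minute water changes, and image.
6. Divide the mean diameter of ten expanded nuclei by that of ten nuclei of the same cell type in the reserved section. Divide bouton diameters by this E.

**Question 3. How can the result be checked?**

Inspect labeling throughout the depth. Align before and after images of one nucleus with a similarity transform, then map residual distortion with a B-spline transform.

Evidence for the signal gain is qualitative and may not cover other epitopes or harsher digestion. For a new antibody, prepare once-stained, fully restained and secondary-only restained gels from one brain, plus a control never given primary. Compare background-subtracted mean intensities, multiplied by E³, at matched settings and depths. Omit the second round if it adds only background or one round already suffices.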